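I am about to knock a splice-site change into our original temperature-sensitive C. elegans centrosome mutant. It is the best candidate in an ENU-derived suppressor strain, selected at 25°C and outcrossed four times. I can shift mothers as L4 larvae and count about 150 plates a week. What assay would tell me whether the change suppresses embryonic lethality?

Notice that the only test condition you have was established on something other than what you will be testing. When an outcome is all or nothing, an inherited setting can hide a substantial response that falls just short. Bacterial memory switches behave this way: a brief pulse of inducer at the customary dose can leave them off, as though they could not record anything so short. A stronger pulse of equal length flips many, probably by disabling a repressor faster.

For you, the inherited setting is 25°C and the switch is hatching. Four outcrosses need not remove variants that help the strain survive, particularly if you keep choosing survivors. Without them, your knock-in may restore some centrosome function but yield almost no larvae, and you would blame the wrong gene.

A real suppressor can look inactive at the selection temperature and be obvious half a degree lower. First cool the parent in 0.5°C increments to find where a few embryos hatch. Commit to that temperature, 25°C and the steps between. At each, run the parent, the isolate, independent knock-ins and the isolate with the candidate reverted, keeping the stage and length of the shift constant. Compare hatching per mother within temperatures, and read rescue confined to the cooler plates as partial suppression.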